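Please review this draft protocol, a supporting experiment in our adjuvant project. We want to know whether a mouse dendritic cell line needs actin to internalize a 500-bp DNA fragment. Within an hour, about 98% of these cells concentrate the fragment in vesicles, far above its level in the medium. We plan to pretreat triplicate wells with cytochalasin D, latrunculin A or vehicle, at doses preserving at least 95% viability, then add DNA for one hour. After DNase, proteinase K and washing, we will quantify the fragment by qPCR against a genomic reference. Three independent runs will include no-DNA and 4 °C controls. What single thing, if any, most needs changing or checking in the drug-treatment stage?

The experiment compares protected DNA per cell with and without working actin, so the drugs must disable actin without otherwise distorting that ratio.

Both compounds round cells up and can loosen them, so some will be lost in the washes. The genomic reference corrects for cell number, however, and since about 98% take up the fragment, there is no small active subpopulation whose loss would mimic inhibition. Leakage into dying cells is limited by the 95% viability requirement, and the vehicle wells cover solvent effects. Fragment left on the surface should be removed by the enzymes and washes, with the 4 °C control estimating the remainder.

The drugs must also stay with the cells. Both act reversibly, and actin can recover well within an hour of their removal. The draft includes no wash before DNA addition, so adding the fragment in a small volume to the existing medium maintains exposure.

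What remains unestablished is whether that exposure does anything. The doses were selected for survival, which an ineffective dose would also preserve. A clear fall in uptake with both drugs would be informative, since they disrupt actin by different mechanisms. Yet unchanged uptake is a realistic outcome. Strong concentration in vesicles is compatible with receptor capture followed by clathrin-mediated entry, which often needs little actin in mammalian cells, as well as with macropinocytosis, which requires it. Unchanged qPCR values could therefore mean either actin-independent entry or inadequate inhibition, and none of the controls separates these. Chilling cannot do so, because it suppresses both routes.

The main risk is thus a false conclusion that actin is dispensable. The one check to add is phalloidin staining of parallel drug and vehicle wells, at the start and end of the DNA hour, to confirm that each chosen dose disrupts actin throughout uptake.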